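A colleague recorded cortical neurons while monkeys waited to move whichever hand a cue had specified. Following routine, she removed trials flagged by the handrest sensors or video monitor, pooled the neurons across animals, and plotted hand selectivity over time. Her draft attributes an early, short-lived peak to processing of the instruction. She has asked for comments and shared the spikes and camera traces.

The interpretation assumes that unflagged trials contain no instruction-specific movement. Even a video tolerance of 1–2% can admit a consistent twitch, whose motor command or sensory feedback can create a short-lived peak. Pooling then lets one animal's habit appear to be a property of them all.

She should return to the accepted trials and treat each monkey separately. Using each hand's luminance and centroid position, measured against pre-cue values, she should classify the instructed hand with cross-validated linear discriminant analysis through the cue and delay. Shuffled labels supply the chance distribution. She should then redraw the selectivity curve for each animal alongside the traces of each hand.

A peak that persists in animals whose motion decodes at chance supports her reading, within the limits of what a camera sees. A peak confined to animals whose motion gives away the instruction should be labeled possibly movement-related. With few animals, that pattern is only suggestive, and electromyography in further sessions would show whether muscle activity accompanies the peak.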